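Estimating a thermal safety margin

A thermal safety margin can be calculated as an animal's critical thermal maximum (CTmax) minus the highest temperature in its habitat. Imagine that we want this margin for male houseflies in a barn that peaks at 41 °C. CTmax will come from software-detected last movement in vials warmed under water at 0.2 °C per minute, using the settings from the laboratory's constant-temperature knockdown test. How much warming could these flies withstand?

Any error in CTmax passes straight into the margin. With these settings, tracking gives a higher CTmax than manual scoring, and an endpoint five minutes late adds a whole degree of apparent safety. Borrowing a constant-temperature correction worsens this, because tracking reads early there. Neither bias has an established cause.

Before calculating the margin, score some ramp videos from every treatment by eye and find automated minus manual CTmax. If the methods agree, use the automated values. Otherwise, since the margin needs an absolute temperature, calculate it from manual scores.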